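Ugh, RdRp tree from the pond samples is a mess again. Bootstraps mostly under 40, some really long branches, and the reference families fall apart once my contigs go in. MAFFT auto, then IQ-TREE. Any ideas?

It's probably the alignment, with short or very divergent contigs scrambling it. Check whether motifs A, B and C still line up, starting with the long branches, and drop wrong-frame translations and reverse transcriptases. PalmScan can flag the latter. If you picked contigs with Pfam's PF00680 or PF05919, check even strong hits, since those profiles' source alignments have included reverse transcriptases.

Cut the proteins to the RdRp domain, align the references alone with MAFFT L-INS-i, and confirm that the families come back. Then add near-complete sequences with --add, trim gently (trimAl -gt 0.2), and run IQ-TREE with -m MFP -B 1000, treating 95 as good ultrafast support. Anything covering under about half the domain is better added with --addfragments --keeplength and placed with EPA-ng.

If it still collapses, or the references span several phyla, assign contigs to families or orders with DIAMOND or HMMs and build separate trees. Deep RdRp relationships often won't resolve.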